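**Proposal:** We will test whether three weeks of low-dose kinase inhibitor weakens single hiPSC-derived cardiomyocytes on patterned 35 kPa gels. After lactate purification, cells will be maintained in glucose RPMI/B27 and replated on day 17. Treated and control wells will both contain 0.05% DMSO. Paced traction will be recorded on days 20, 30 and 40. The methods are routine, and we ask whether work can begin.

**Review:** Solvent effects are the usual objection, but DMSO is low and matched between arms. My concern is that a chronic experiment relies on routine upkeep to hold its controls steady. Upkeep that looks excellent over days can prove poor over weeks, leaving little healthy baseline against which to detect harm.

Here, restoring glucose can give bigger, stronger cells on day 20 that subsequently fade and die earlier, particularly on gels this stiff. With controls failing too, a harmful inhibitor could be passed as harmless.

I recommend one amendment before starting. Omit the return to glucose, since the purification medium can support these single cells to day 40. Replate and maintain them in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only. Feed every two days. Because experience differs between laboratories, first take vehicle-only cells to day 40 in each medium at 35 kPa. Check whether lactate better preserves force and survival, and use its retention to size the drug experiment.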